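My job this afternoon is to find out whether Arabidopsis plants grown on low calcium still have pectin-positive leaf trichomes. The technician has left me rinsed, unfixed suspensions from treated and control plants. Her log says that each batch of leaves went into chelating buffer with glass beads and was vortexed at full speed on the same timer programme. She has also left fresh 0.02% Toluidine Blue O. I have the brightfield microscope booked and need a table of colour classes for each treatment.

I should use the ordinary five-minute stain and read the colours as usual. The preparations that need more time are those released by gentle stirring. They stay largely transparent for the first few minutes and take about an hour to become pink-purple, probably because the cells are still intact enough to slow the dye. Scoring those early would make me undercount pectin-positive cells.

According to the log, every one of my batches was vortexed in the same way. Such trichomes mostly stain in five minutes, so an hour's wait is unnecessary here.

For each sample I will add 20 µL of dye to 20 µL of suspension, giving 0.01%, close the tube and start the timer. Then I will make an aqueous mount and tally whole trichomes as pink-purple, blue-green, mixed or faint/unstained. Each tally gets divided by everything I examined, pale trichomes included. Speckled pink-purple counts as acidic pectin just as even colour does, while stuck-on debris does not count. Those proportions can go straight into the treatment comparison.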